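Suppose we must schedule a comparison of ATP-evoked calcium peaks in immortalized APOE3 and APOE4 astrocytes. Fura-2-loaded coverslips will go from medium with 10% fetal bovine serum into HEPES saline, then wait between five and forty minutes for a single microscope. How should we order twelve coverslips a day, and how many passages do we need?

Both answers assume that preparing the cells leaves their responses intact. Yet living material reacts to preparation, and replication faithfully repeats the reaction. Merely cutting corners into a piece of chick retina can start a wave that suppresses its light responses, probably through slight injury.

Here the disturbance is the move into saline. Within 2-5 minutes without serum, APOE3 peaks rise to match APOE4 peaks, probably because lipoproteins are gone. Even the first coverslip would be affected, so no running order would recover the roughly 2.5-fold difference.

Keep 10% serum in the waiting dishes, perfusate and ATP solution. Allow 20-30 minutes in it after loading, then alternate genotypes across at least three passages. Schedule five-minute withdrawal on separate coverslips, and test the genotype-by-medium interaction.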